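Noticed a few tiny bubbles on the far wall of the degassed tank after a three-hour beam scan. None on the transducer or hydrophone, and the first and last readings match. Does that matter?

No, your scan should be fine. The transducer and hydrophone were clear, and matching first and last readings are good evidence that nothing drifted. A few tiny bubbles on the far wall are too remote to affect the direct signal appreciably.

Degassed water takes up air again over several hours, and bubbles tend to form on walls, especially if the water warms. Keep the data, note the bubbles in your log, and wipe them off before the next run. If you're reusing the water another day, degas it again and let it reach room temperature first.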